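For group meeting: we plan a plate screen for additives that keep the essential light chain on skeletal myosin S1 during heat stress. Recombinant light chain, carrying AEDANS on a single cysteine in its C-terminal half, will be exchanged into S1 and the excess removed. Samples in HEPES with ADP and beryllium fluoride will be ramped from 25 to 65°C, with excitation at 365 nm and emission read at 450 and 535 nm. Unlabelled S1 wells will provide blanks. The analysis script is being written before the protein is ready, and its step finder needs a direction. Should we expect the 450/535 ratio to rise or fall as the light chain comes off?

AEDANS emits further to the blue in less polar surroundings, so the 450/535 ratio rises with burial and falls with exposure to water. The easy prediction is that release exposes the probe and lowers the ratio. That requires the dye to be shielded by the heavy chain initially and more exposed afterwards, and I am not sure either condition holds.

The light chain wraps around a heavy-chain helix using hydrophobic surfaces, but a cysteine that tolerates a bulky label and still permits exchange may well face solvent. Release during heating also does not produce a simple, cold, isolated light chain. Its vacated hydrophobic surfaces can collapse together, associate with other light chains or contact unfolding heavy chain. Any of these could shelter a previously exposed dye.

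ADP and beryllium fluoride stabilise the motor domain, so I expect the major changes fairly high in the ramp, where light chain loss may overlap with heavy-chain unfolding and aggregation. That makes burial more plausible. Ordinary thermal effects on the dye should mostly give a smooth drift, and removing excess light chain limits the background from unbound protein. Unlabelled S1 blanks will help with scattering, but cannot correct a real change in the probe's environment.

On balance I expect the ratio to rise, with only modest confidence, since the labelling position and the state of the released chain could reverse it. I would write the step finder to accept either sign on a sloping baseline, then fix the direction from one pilot without additives. In that pilot I would take samples below, within and above the transition and follow both chains by sedimentation and native gel, to establish whether the step tracks release. Otherwise the screen could end up ranking aggregation suppressors as additives that keep the light chain attached.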